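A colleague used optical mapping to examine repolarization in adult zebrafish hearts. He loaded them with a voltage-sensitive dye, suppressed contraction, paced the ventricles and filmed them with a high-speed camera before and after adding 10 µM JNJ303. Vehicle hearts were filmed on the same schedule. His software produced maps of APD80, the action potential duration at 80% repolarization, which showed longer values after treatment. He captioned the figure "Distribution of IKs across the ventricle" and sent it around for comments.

Go back to the movies and map APD80 − APD25, the time between 25% and 80% repolarization. Average about ten beats, obtain one change per heart, and compare with vehicle. IKs block should widen this interval and lower APD25/APD80. An APD80 map cannot distinguish that from an earlier delay, which is what JNJ303 tends to produce.

This matters because JNJ303 needs more than 100 µM to half-block zebrafish Kv7.1/KCNE1. Whether recorded by camera or electrode, its effect at 10 µM probably comes from another target.

Next, image hearts held in 10 µM E4031 for 30 minutes to block IKr, confirm stability, and add JNJ303 without removing E4031. An IKs effect should become larger, and JNJ303's is not expected to. Chromanol 293B at 100 µM makes a useful comparison because it does inhibit the fish channel.

For now, the caption should read, "JNJ303 prolonged APD80; this effect cannot be assigned to IKs." If only the early phase lengthens, add that this suggests another target. Give confidence intervals, because optical noise could conceal a small late effect.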